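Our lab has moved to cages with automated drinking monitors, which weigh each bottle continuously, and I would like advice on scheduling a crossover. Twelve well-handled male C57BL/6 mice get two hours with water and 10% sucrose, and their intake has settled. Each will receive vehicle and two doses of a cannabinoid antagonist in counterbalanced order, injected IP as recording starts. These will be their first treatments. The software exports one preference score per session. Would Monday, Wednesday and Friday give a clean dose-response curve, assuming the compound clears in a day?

That spacing may clear the compound, but it leaves you exposed to an effect of the injection. Mice unused to IP injections can respond by drinking more water, on the order of half a milliliter, with little change in sucrose. Your software computes 100 × sucrose / (sucrose + water), so it will report reduced preference even after vehicle. Handling doesn't reliably prevent this, and it can recur with every alternate-day injection. Counterbalancing only spreads it across doses, where it can obscure your curve.

Add roughly two weeks of preparation and run it this way.

1. Export the two channels separately for three or four sessions without injections. Run an empty cage too and subtract its losses, because a sensor can count drips as drinking.
2. Start giving actual vehicle injections just before recording, on consecutive days, right up to the crossover. This is the change that matters most, as the water response generally shrinks within several daily sessions.
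3. Decide when to begin from the water channel on injected days. Look for three sessions in a row with water and preference inside the ranges from step 1, and carry on longer if water remains elevated. Flat sucrose or total intake is no proof of readiness, and neither is a normal trace on a rest day.
4. Take the last vehicle sessions as baseline. Arrange the order so that some mice receive vehicle on every test day. I would also give vehicle and record on Tuesday and Thursday, which preserves both the washout and the daily routine.
5. Fit dose effects to each volume before fitting preference. If water climbs under all treatments, vehicle included, habituate further and repeat. A falling score with unchanged sucrose consumption is not enough to show reduced reward.

The three-session rule hasn't been validated, and the limited evidence doesn't separate daily spacing from simply having had more injections. Your first few vehicle traces will show how large the response is in your cages.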